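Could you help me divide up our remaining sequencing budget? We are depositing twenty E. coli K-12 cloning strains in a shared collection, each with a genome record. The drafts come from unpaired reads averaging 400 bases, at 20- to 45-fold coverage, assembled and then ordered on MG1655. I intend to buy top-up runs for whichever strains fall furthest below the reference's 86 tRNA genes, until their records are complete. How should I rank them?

Don't allocate runs by tRNA shortfall. Sound drafts of this kind show roughly 46 genes, and additional coverage won't raise that. Repeats exceeding the read length break the assembly, so tandem tRNA arrays tend to drop out whole, along with most tRNAs in rRNA operons.

Treat 39–53 as provisionally normal, and check that range against trusted drafts from your pipeline. Align outliers to MG1655 before spending anything. Reserve top-ups for strains with low coverage and unusually many contigs. If the records must contain every tRNA, buy reads long enough to span the repeats.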